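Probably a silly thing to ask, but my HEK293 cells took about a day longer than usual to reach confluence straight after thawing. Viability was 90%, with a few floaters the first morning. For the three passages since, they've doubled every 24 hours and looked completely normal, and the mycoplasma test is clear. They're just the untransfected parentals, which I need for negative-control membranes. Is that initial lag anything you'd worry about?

No, an extra day straight after thawing is normal for HEK293 cells. Some cells that count as viable at thaw die or fail to attach overnight, which accounts for your floaters, and the rest take a little while to start dividing. Three passages with 24-hour doubling, normal morphology and a clear mycoplasma test show that they've recovered, so go ahead and expand them.

For the membranes, a few things will make them a good negative control:

1. Harvest at about the same confluence as your receptor-expressing cells, usually 80 to 90%, by scraping or with PBS and EDTA, since trypsin can clip surface proteins.

2. Prepare both with the same buffers and spins, and use equal protein per well, so that nonspecific binding is comparable.

3. Make enough for the whole study and store single-use aliquots at −80°C to keep the background consistent.

While the cells are at low passage and freshly tested, freeze a few vials to replace the one you used. Just allow that extra day when you next thaw one.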